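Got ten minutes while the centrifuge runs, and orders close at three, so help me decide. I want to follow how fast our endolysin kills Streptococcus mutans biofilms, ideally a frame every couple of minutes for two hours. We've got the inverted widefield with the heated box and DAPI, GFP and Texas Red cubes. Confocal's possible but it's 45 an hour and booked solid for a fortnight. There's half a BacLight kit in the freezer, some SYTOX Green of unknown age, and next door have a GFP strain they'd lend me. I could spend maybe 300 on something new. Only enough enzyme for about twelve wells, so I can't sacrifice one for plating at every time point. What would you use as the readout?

I'd use SYTOX Green on the widefield, left in the well throughout. It's dim until it reaches DNA, so it needs no washing and lights up cells as they're breached. Old stock is often fine, but with enzyme this scarce I'd order a fresh vial before three.

Start at 1 µM in your enzyme buffer at 37°C, in glass-bottomed wells. Equilibrate for 15 minutes and take a baseline, which captures extracellular DNA, then add enzyme. Collect GFP-channel and transmitted images every two minutes with the lamp low and shuttered between frames. Report time to half-maximal signal. Lysed cells can lose their DNA, so a late fall may mean lysis, which the transmitted images will help confirm.

Set exposure on an alcohol-killed well, and run buffer-only controls for phototoxicity, since neither costs enzyme. I'd use one well as a pilot, nine for three doses in triplicate, and keep two spare. Rinse, disperse and plate each at two hours to tie fluorescence to killing.

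PI from the BacLight kit, alone through the Texas Red cube, is your free fallback. I'd skip SYTO 9, which bleaches over long runs, and the GFP strain, whose signal falls as the biofilm acidifies. Confocal is only worth the wait if you need to see how deep the killing goes.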